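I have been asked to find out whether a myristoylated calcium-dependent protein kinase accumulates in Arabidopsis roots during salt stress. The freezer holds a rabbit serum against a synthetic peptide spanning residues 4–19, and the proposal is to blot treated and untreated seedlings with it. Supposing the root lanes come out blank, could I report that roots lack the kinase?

A band forms only where antibodies raised against a bare peptide recognize the same stretch in the plant's protein. My kinase carries myristate right beside that stretch, and the amide bond will survive the gel. On short Plasmodium calpain fusions, Gly2-dependent acylation makes intact protein escape a polyclonal serum of this kind, even with Gly2 outside the immunogen. That doesn't establish failure for a full-length plant kinase, but it does mean I can't equate a blank lane with absence.

What I need most is an epitope far from the lipid. I'll express the kinase with C-terminal YFP, both as wild type and as G2A, which cannot be myristoylated. I'll probe root extracts with anti-GFP, strip the membrane and reprobe with our serum.

Dividing serum signal by tag signal will correct for differences in expression between lines. If wild type comes out clearly below G2A, the serum is undercounting it.

I'll order both constructs under the native promoter and base the salt comparison on the wild-type anti-GFP signal.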